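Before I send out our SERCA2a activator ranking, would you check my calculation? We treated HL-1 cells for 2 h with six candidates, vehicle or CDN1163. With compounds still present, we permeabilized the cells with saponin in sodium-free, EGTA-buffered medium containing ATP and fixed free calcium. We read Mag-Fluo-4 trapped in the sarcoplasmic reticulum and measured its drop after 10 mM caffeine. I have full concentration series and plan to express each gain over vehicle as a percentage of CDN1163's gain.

Your calculation suits this preparation. CDN1163 becomes a questionable yardstick when a cytosolic dye reports caffeine release in intact cells. There it can greatly delay calcium clearance, possibly through the surface Na⁺/Ca²⁺ exchanger, enlarging the area and perhaps the peak. Your cells are permeabilized, so the bath sets the surrounding calcium and you read the store directly. Extrusion across the surface membrane does not shape that signal, and you need no clearance filter.

For each well, calculate the drop D as fluorescence before caffeine minus the settled value afterward. Then calculate 100 × (D − mean vehicle D) / (mean CDN1163 D − mean vehicle D), using controls from the same plate and one stated reference concentration. As usual, make sure the two controls are well separated relative to their scatter.

Fit the concentration series and rank by maximal effect and EC₅₀, giving the latter only where the curve levels off. Include replicate uncertainty when you send the table. Then take the best candidates into a thapsigargin-sensitive ATPase measurement to confirm that they act on the pump.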